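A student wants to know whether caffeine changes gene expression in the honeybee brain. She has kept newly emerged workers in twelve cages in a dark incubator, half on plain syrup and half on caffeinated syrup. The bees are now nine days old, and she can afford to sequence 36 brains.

**Why not simply take three bees per cage?**
By day 8, some caged bees turn forager-like while others remain nurse-like. Hundreds of brain genes differ between these states, so uneven sampling can mimic or mask caffeine's effect.

**What should precede choosing brains?**
Collect extra bees randomly. Cluster their cuticular hydrocarbon profiles with those of hive nurses and foragers. Confirm that forager-like bees are lighter, with smaller hypopharyngeal glands.

**Which brains should she sequence?**
She should balance states across diets and model state. If caffeine shifts state proportions, she should choose randomly and report adjusted and unadjusted results.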